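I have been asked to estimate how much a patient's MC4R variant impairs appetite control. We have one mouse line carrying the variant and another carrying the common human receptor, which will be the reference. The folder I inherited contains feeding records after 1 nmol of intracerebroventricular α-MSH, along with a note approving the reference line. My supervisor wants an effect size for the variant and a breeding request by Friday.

Feeding suppression has a ceiling, and a weakened receptor can reach it if given enough agonist. That makes the 1 nmol records evidence that our reference responds, but leaves its sensitivity unknown. If humanization has already blunted it, I would be measuring the variant against an impaired control. The same ceiling could also make the variant look harmless.

So my breeding request needs wild-type littermates. I will titrate α-MSH in them in three- to fivefold steps and take the smallest dose that works dependably. Then every genotype gets vehicle, that dose and five times that dose. My opening guesses are 40 and 200 pmol, since even 200 can cover up a deficit. There is little evidence behind those exact amounts, so my titration decides.

I will inject two hours before dark, express five-hour intake relative to each mouse's baseline, and test genotype by dose. If the reference lags behind wild type at the small dose and catches up at the large one, it has lost sensitivity. I would then report that loss separately from the variant's additional effect. Friday's effect size will have to wait.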